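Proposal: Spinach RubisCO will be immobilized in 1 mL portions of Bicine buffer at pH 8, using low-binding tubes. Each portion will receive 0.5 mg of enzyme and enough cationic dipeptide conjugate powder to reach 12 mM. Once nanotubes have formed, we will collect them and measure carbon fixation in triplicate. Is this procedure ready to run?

Review: Not every form of a material is equally benign, and this procedure exposes the protein to all of them, from dissolved subunit to finished tube. Free subunits can interfere with a protein in ways that packed ones do not. With these conjugates, the monomer inhibits bacterial RubisCO while the tubes scarcely affect it, and the spinach enzyme may well respond similarly. All three replicates could agree on a low activity that you would wrongly blame on immobilization itself.

Please revise the order so that the enzyme meets only purified nanotubes, which it is likely to bind. Briefly sonicate the peptide alone and allow three days at room temperature. Spin for an hour at about 400,000 g and 4 °C, and replace the monomer-containing supernatant with fresh buffer. Only then add RubisCO, allowing 16–20 hours at 4 °C before collecting the loaded tubes.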